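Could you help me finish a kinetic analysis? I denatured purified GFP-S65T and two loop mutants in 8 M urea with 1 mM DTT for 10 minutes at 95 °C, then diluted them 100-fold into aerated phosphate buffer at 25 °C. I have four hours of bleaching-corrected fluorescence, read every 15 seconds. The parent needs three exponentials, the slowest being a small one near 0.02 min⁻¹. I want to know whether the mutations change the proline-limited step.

Your slowest rate is about what GFP chromophore maturation would give, whereas proline-limited folding usually runs near 0.15 min⁻¹. Confusing them understates that folding rate roughly eightfold. Immature protein can apparently refold and then oxidize, providing 10–20% of recovery without deliberate reduction.

First, repeat each protein's denaturation with 5 mM dithionite, dilute into your usual buffer, and record about five maturation half-times. Obtain each variant's own kmat from F = A[1 − exp(−kmat·t)].

Next, fit your existing traces to F = Σ Ai[1 − exp(−ki·t)] with three free rates, dropping the third term wherever it is unsupported.

Where k3 and kmat agree within error, assign that phase to maturation. Compare your mutants using k2 and A2/(A1 + A2), and list A3/(A1 + A2 + A3) separately.

A mismatch calls for checking aggregation or trapped intermediates. Should kmat approach k2, hold k3 at kmat and treat the amplitudes cautiously. Since the immature population is only inferred, consider confirming that oxygen removal suppresses the phase.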